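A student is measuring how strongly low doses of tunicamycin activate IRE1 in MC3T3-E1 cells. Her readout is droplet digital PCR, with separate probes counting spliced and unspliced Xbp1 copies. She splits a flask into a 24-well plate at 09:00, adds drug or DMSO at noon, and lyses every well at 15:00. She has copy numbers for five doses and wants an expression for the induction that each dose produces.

Start with what is counted. For S spliced and U unspliced copies, the spliced fraction is f = S/(S + U). It reflects all recent IRE1 activity, whatever the trigger.

Let b be the resting fraction and d the drug's contribution. The desired induction is (b + d)/b. However, MC3T3-E1 cells also splice Xbp1 as they attach and spread, contributing a term p(t) that peaks around 6 hours after plating and disappears by 24 hours. Even if the contributions simply add, she measures

(b + p + d)/(b + p).

Her harvest falls where p is largest, which pulls this ratio toward 1. Subtracting DMSO recovers d only if the responses add, and that may fail as splicing saturates. Lifting with EDTA instead of trypsin leaves p much the same.

The solution is therefore to let p fall to zero. She should seed at least 24 hours before dosing, keep the wells subconfluent, and harvest drug and DMSO wells together. She should confirm that DMSO wells match a subconfluent culture undisturbed for about 48 hours, waiting longer if they read higher, and report control fractions alongside the ratios.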